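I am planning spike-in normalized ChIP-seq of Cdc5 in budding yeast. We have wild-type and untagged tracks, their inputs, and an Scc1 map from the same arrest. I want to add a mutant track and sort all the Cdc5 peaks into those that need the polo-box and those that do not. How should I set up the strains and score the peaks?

Most people would first sequence H641A/K643M, the phosphate-pincer mutant, and label surviving peaks as independent. That would misclassify much of your map. Expect cohesin peaks to keep around half to two-thirds of their height with that allele, even though they depend almost wholly on docking. The intact cleft and multiple docking sites on the partner might sustain binding, but that explanation is untested.

Your most important decision is to base the classification on a mutant with a damaged peptide-binding cleft. W517F/V518A/L530A is the first choice, and W517F/H641A/K643M also removes nearly all recruitment to cohesin. Then proceed as follows.

1. Put the tagged allele under the CDC5 promoter in a strain with repressible wild-type CDC5. The triple cleft mutant cannot keep cells growing by itself.
2. Hold the cells in G1, switch off the wild-type gene for about 30 minutes, and release them into a G2/M block with the gene still off. Handle the controls identically.
3. Blot for the tag to make sure smaller peaks do not simply reflect less protein.
4. Obtain normalized ChIP/input over each wild-type peak, and score it as (mutant − untagged)/(wild type − untagged). Scores near zero indicate dependence.
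5. Judge the allele by several Scc1 peaks on chromosome arms. Centromeres have little Cdc5 for their amount of cohesin and make poorer benchmarks.
6. Add a track of wild-type Cdc5 in cells whose Scc1 has alanines at serines 183, 194, 195, 219 and 220, and verify that this Scc1 still loads. This guards against the possibility that the cleft substitutions merely misfold the kinase. Changing only the Cdk consensus sites will leave recruitment intact.

Expect subtelomeric signal to persist in the cleft mutant, making it a reasonable candidate for another route. The sizes above rest on limited replication, so check representative peaks by qPCR in independent cultures.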